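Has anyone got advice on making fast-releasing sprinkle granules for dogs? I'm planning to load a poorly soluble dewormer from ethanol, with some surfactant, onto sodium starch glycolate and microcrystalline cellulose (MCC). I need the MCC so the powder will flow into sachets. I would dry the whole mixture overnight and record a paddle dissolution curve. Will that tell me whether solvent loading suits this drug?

A dissolution curve comes from the drug and the granule built around it, so yours will describe just one way of assembling those ingredients. Even a highly soluble, barely crystalline preparation can release slowly.

Take ezetimibe with surfactant and croscarmellose. Dry it with MCC and it trails a simple dry blend. Add the MCC after drying and early release doubles. Does the drug get buried in cellulose as the solvent leaves? My best guess is yes, ahead of the idea that those granules just fall apart more slowly.

Would your dewormer benefit too? I think it is worth trying, but experience varies from lab to lab, and cannabidiol actually gains from being dried onto MCC with silica.

Load the sodium starch glycolate alone, dry and sieve it, then stir in dry MCC. Also make your original version, using the same proportions and sieve fraction, and a dry blend. Test equal doses in three vessels each, sampling at 10 and 45 minutes. Fill your sachets with the MCC-last powder unless either simpler option does as well.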